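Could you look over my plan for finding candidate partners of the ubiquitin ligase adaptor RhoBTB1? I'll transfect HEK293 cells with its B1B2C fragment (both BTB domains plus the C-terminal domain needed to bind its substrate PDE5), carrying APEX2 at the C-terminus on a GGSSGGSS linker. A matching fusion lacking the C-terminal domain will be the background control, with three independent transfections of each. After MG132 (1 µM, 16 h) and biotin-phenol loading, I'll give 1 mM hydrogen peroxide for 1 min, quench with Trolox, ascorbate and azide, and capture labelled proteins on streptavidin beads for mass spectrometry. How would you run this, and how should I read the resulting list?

Let's follow a cell through this. It makes the fusion, then spends 16 hours with its proteasomes inhibited. Substrates that RhoBTB1 would send for destruction survive, which we want, but the cell also accumulates chaperones and ubiquitinated proteins. Could we end up labelling aggregates? That would dominate only if the longer fusion aggregated much more than the control. Both get the same modest dose, so most of the stress background should cancel, and imaging can confirm similar distributions.

Next comes biotin-phenol loading. MG132 is reversible, so we keep it in the medium. Then the cell meets peroxide. Oxidative signalling starts quickly, but one minute leaves little time to change protein abundance, and the short-lived radicals tag neighbours covalently during that same minute. Once we quench, later rearrangements cannot rewrite the record. Any disturbance is also shared by the control.

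Finally, we should ask whether the fusions make a fair pair. Deleting the C-terminal domain could change expression or location. A severalfold difference would shift many proteins together, but we would readily see that on tag and streptavidin blots and could adjust the DNA amounts.

We can therefore run this as planned. We'd load with about 500 µM biotin-phenol for 30 minutes, time the peroxide precisely, keep quenchers in the washes and lysis buffer, and wash the beads stringently. A no-peroxide sample identifies endogenous biotinylated proteins and bead binders. We'd rank proteins by consistent enrichment of B1B2C over the truncation, using PDE5 as a positive control, co-expressed in a pilot if it is scarce. The hits are candidates for proximity that depends on the C-terminal domain. Partners of the BTB domains, such as CUL3, may cancel out, so their lack of enrichment is no failure. We'd then test binding by co-immunoprecipitation, and substrate status by turnover after RhoBTB1 depletion or cullin inhibition.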